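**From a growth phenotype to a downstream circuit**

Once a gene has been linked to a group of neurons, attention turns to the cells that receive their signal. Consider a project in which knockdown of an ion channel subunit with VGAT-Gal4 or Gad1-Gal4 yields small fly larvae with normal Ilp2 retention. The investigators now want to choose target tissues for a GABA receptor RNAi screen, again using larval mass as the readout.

A receptor screen assumes that GABA-releasing cells cause the phenotype, which these weights have not established. The standard drivers reach different larval neurons, and both include GABA-negative cells. VGAT-Gal4 additionally reaches the insulin-producing cells (IPCs), growth regulators absent from the Gad1-Gal4 pattern. Two separate populations could thus produce equally small larvae without GABA being involved. Normal Ilp2 retention leaves this possibility open, because IPCs apparently affect size through more than insulin-like peptides.

Three stages should precede the screen. First, map both drivers against Ilp2 and GABA staining, and deplete the subunit with Ilp2-Gal4.

Second, build larvae carrying VGAT-Gal4, UAS-RNAi, Ilp2-LexA and LexAop-Gal80. Confirm reporter loss in IPCs, then compare each sex with unsubtracted knockdowns and matched controls. Restored growth implicates IPCs, partial restoration suggests several sites, and an unchanged deficit directs attention to other cells.

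Third, restrict knockdown intersectionally to the GABA-positive subset, validating it by staining. If that subset reproduces the deficit, the receptor screen has a sound basis. Otherwise, the downstream search should include other transmitters and peptides.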